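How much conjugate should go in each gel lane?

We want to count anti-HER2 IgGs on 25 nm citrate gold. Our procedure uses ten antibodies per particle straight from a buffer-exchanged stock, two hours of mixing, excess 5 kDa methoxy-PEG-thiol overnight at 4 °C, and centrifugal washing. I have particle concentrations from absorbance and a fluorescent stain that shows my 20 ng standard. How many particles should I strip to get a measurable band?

People usually size the sample assuming PEG only fills gaps, but overnight excess thiol can apparently push adsorbed IgG off, leaving a blank lane.

Tether yours first with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate: use 2.5 moles per mole of IgG in pH 8.6 HEPES-buffered saline, refrigerated overnight. Then follow your procedure. With this sulfur linkage, budget for five of your ten antibodies surviving, or about 1.2 µg per 10¹² particles. Not everyone finds such severe loss without a linker, so test an equal amount of your current conjugate in the neighboring lane.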